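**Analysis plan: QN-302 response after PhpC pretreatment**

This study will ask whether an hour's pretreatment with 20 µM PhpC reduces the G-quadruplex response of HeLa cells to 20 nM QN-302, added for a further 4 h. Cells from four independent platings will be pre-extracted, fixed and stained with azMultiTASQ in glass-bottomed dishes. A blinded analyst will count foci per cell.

Each QN-302 response will be measured from its own baseline, so every plating will include untreated, QN-302-only, PhpC-only and combination dishes. PhpC alone increases cytoplasmic foci about four- to fivefold in this system, making combination versus QN-302 alone misleading.

Using fixed thresholds, we will calculate QN-302 minus untreated and combination minus PhpC, separately for cytoplasm and nucleus. The corresponding ratios will appear only beside these differences, since raised baselines shrink ratios automatically.

Parallel dishes will be immunostained for γH2AX. We will conclude that PhpC opposes QN-302 only if this DNA damage response also falls.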